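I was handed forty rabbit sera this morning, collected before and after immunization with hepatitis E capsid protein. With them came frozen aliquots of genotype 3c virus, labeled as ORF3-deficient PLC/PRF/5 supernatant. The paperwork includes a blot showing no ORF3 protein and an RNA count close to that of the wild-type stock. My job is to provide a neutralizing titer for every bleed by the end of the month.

My first impulse is to thaw and use it, since ORF3 normally drives envelopment. But why is there so much RNA? Losing ORF3 cripples release from A549/D3 cells, whereas PLC/PRF/5 cells keep exporting particles with a membrane around them. The blot tells me nothing about whether the capsid is exposed. If I use this untreated, I could call good responders negative, and spinning it down would not help. It needs the same stripping as wild type.

I will put 0.2 mL of 10% (w/v) sodium deoxycholate in water into 1.8 mL of clarified stock, making 1%, and hold it for 2 hours at 37°C. A second tube will get water instead. Each goes into a 50 kDa polyethersulfone concentrator for 10 minutes at about 3,300 × g, and I keep what stays above the filter.

Leftover detergent could kill my readout cells, so I will take plain medium through the same treatment and add buffer exchanges if it proves toxic. Then I will titrate the processed virus on PLC/PRF/5 cells. Borrowing the wild-type RNA dose would leave me with severalfold too few foci.

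My pilot will use about 100 focus-forming units, fourfold dilutions of known positive and negative sera, and an hour together at 37°C. If the positive gives a proper curve only with treated virus, that indicates shielding. If foci remain scattered throughout its dilutions, I should suspect incomplete stripping.

This behavior has been characterized in just one strain, so I want physical confirmation too. I will run both preparations on 10–60% iodixanol at 255,000 × g for 4 hours at 4°C and measure RNA by fraction, looking for a move from roughly 1.17 toward 1.24 g/mL.

Only then will I use the rabbit samples. I will report reciprocal 50% dilutions as anti-capsid activity, making no claim about protection from enveloped virus.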